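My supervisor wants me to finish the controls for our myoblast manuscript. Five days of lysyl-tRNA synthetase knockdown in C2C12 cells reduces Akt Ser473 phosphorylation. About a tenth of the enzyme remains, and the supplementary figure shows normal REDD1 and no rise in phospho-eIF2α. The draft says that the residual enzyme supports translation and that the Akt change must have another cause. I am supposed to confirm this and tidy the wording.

Can I defend that sentence? A tenth may be plenty for one synthetase and far too little for another. The supplement doesn't help, because those markers can look untouched with translation roughly 70% lower. Whether myoblasts behave that way is something I have to find out, so the sentence comes out for now.

First I'll book the isotope bench for day five. I need knockdown wells, non-targeting wells, and background wells that get 100 µM cycloheximide 30 minutes ahead. All receive two hours of [³⁵S]methionine/cysteine in growth medium with serum. After normalizing acid-insoluble counts to protein and subtracting background, knockdown divided by control gives the fraction of synthesis remaining.

Should that fraction be low, a quick drug treatment won't be a fair comparison. I'll need five full days of cycloheximide at doses straddling the deficit, with fresh drug and medium each morning, and a parallel lactimidomycin series. I'll track total Akt alongside the phospho-to-total ratio. With a real deficit, I can call general inhibition an unlikely cause only if those matched treatments fail to mimic the knockdown.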